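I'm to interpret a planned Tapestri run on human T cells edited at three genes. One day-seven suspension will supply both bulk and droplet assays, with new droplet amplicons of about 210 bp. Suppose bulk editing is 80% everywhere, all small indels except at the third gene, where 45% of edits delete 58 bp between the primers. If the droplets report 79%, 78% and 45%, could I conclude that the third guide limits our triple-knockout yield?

Most people would ask whether edited cells died off between measurements, but both samples come from one suspension on one day.

What does differ is how the molecules get copied and collected. A sequence that is handicapped along the way ends up looking uncommon, whatever its real abundance. Tandem duplications often lack short-read support despite having recognisable junctions, probably because those stretches yield few clean reads.

My candidate is the third gene's deletion product, at about 152 bp. Missing it would hide real triple knockouts, and I might replace a good guide. Agreement at the other genes only vouches for small indels.

So I couldn't draw that conclusion. Deletions past roughly 40 bp can be badly under-reported in short droplet amplicons with both primer sites present, though the evidence is sparse. Until this amplicon is validated, I should expect about 0.80 × 0.55 = 44%, almost exactly the supposed result. I'll compare indel sizes between assays, look for the deletion junction in raw reads and uncalled cells, and keep the third gene's zygosity calls provisional meanwhile.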